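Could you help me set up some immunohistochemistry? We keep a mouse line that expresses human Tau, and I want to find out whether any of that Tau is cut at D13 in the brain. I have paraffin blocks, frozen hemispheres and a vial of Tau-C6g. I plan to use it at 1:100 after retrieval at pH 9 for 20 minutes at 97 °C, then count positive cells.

Under exactly those conditions, Tau-C6g stains wild-type mouse brain, although mouse Tau is understood to lack its target. Positive cells would therefore not answer your question, and changing the conditions would not excuse you from controls.

Put your line, a wild-type brain and a positive control through one run, leaving the primary antibody off alternate sections. Once those alternate sections are clean, examine the wild type. Any remaining staining there disqualifies the assay. If only your line and the positive control stain, confirm that preadsorption with Caspase-6-digested Tau blocks the signal while undigested Tau does not.

Use the frozen hemispheres for an exploratory denaturing blot. Make a standard from 189 ng of recombinant human Tau and 330 ng of active Caspase-6, incubated for 1 or 4 hours at 37 °C. Load it beside 20 µg of your lysate, with wild-type lysate and undigested Tau as negatives. The antibody sees the standard, but whether it can see cleavage in brain is unknown, so an empty lane cannot exclude the cut.

Get the wild-type blocks now, and count nothing until the stain qualifies.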